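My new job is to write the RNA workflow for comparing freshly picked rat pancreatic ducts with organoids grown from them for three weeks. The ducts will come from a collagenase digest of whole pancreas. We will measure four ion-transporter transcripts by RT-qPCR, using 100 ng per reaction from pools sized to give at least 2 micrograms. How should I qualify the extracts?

Scarce RNA is the usual fear with hand-picked tissue, but these pools will supply twenty times what a reaction needs.

The harder issue is that one group comes straight out of destructive surroundings and the other doesn't. Whatever test I pick must see that destruction. A surrogate reading can stay reassuring when the thing it detects survives in broken material, leaving unequal samples looking matched.

My fresh ducts will probably bring RNase-rich acinar tissue with them, while established organoids should have little. Qubit RNA IQ would be the quick choice, but it reads dye binding, and one untested idea is that ribosomal fragments remain structured enough to count as intact. If it missed damage in the ducts, I could report that culture raises transporter expression when it merely yields better RNA.

Neonatal pig islets give me grounds for suspicion. Their RNA integrity number (RIN) is typically about 2 to 3 on days 0 and 1, and IQ can look acceptable even when amplification is poor. That rests on little evidence and may not hold for rat ducts, but I can't let IQ clear them unvalidated.

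I'll specify a Bioanalyzer run for every extract, aiming for matched RINs of 7 or higher and recollecting below 5. I'll also measure IQ, RIN and reference-gene Ct at equal input on duct RNA ranging from intact to thoroughly degraded. IQ can take over only if it flags the extracts with low RIN and delayed Ct.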